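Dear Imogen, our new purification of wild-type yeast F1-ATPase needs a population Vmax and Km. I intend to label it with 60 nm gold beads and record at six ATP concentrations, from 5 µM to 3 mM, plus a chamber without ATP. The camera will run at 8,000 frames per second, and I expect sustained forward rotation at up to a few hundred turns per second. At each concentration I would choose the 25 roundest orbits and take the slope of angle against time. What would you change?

I would change how beads get into the average. With this enzyme and bead, timing the angles of hand-picked circles gives a Vmax about 20% below that from selecting and measuring by power spectrum. The likely main reason is that the eye favors slow beads, though the two speed calculations could also differ. Both routes fit Michaelis-Menten kinetics with a similar Km, so your curve would give no warning.

Many real rotors look like blobs. Adding them to angle tracking fails because noise carries their tracks across the center and turns are lost. Process the movies this way, treating the thresholds as starting values:

1. Track every bead. Discard pairs, recognized by brightness or orbit radius, and tracks that hop between beads.
2. Write position as z = x + iy and compute its two-sided power spectrum. At each frequency, call the forward power F and the reverse power R.
3. Score directionality as sum(F − R)/sum(F + R), summing from a drift cutoff to 4,000 Hz, half your frame rate. The cutoff is 10 Hz or 5% of typical speed, whichever is lower, so revisit it at each concentration.
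4. For a bead that pauses, keep the longest stretch above one-third of its maximum speed.
5. Fit a Gaussian to F − R. Its center is the speed in revolutions per second.
6. Accept beads scoring at least 0.15 overall and 0.2 while spinning, with a Gaussian area at least 80% of the area under F − R.
7. Estimate false positives from the ATP-free chamber and from reverse-direction detections, and adjust the score thresholds if needed.

You will keep many more beads and obtain a more precise Vmax, although its absolute accuracy is unsettled. Average the accepted speeds at each concentration, fit v = Vmax[ATP]/(Km + [ATP]), and report those parameters.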